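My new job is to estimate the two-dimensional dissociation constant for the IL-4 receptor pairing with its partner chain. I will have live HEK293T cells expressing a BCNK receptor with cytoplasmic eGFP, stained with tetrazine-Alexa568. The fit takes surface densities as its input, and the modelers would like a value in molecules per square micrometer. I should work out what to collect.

The constant depends on the densities I supply, and unlabeled receptors pair up too. For one site on this receptor, with this dye and these cells, labeling drops to a creep after a minute or two, with only about a fifth marked at five minutes. My receptor densities could therefore be fivefold low. I can't simply borrow that factor, because labs get different results.

I won't chase completion with extra dye, which gains little and can hurt the cells. I'll use 1.6 µM on ice and check 2, 5 and 30 minutes against cells without BCNK.

Fluorescence correlation spectroscopy at my imaging settings will give me brightness per molecule for eGFP and for dye unquenched with excess BCNK. Dividing membrane count rates by those values in 15-40 cells gives molecule numbers. My labeled fraction is dye over eGFP, multiplied by 0.8 for dark eGFP. A saturating, fully labeled 1:1 ligand on BCNK-free receptor should read 100%.

I'll then fix the staining conditions and divide each density by the fraction for its ligand state before fitting anything.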